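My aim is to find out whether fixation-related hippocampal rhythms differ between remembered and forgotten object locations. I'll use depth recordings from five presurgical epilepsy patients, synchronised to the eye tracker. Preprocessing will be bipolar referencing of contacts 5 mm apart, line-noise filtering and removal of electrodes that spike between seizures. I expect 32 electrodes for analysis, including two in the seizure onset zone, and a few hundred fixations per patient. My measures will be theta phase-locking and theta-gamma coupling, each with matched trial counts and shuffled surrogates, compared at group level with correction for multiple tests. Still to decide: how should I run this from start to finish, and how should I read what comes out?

I first wonder about the two onset-zone electrodes, since tissue can behave abnormally without visible spikes. They are only about 6% of the sample, though, and each comparison is made within an electrode. To create a group effect, their abnormality would need to be large, track memory outcome and outweigh thirty other electrodes. That seems unlikely, so I would keep them and repeat the analysis without them.

I also wonder whether the measures could reflect something simpler. A fixation-evoked response can raise phase-locking, and sharp theta can mimic gamma coupling. These matter for interpretation if power or waveform differs with memory, so I would compare both alongside the main measures.

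With only five patients, I would not treat 32 electrodes as independent people. I would model electrodes within patients and show each patient's effect, remembering that a patient-level sign-flip test cannot go below a two-sided p of 0.0625.

I would run the plan essentially as proposed. I would fix bands and windows beforehand, verify synchronisation and contact locations, apply the preprocessing, and reject blinks and residual discharges blind to outcome. Then I would filter the continuous recordings, cut epochs around fixations, label them by memory, and compare gaze timing between conditions. I would repeatedly subsample to equal counts, calculate both measures against their surrogates, and test the difference with multiple-test correction, permuting memory labels by whole trial within patient.

I would read a corrected difference that is shared across patients and survives dropping the two electrodes as an association between fixation-related hippocampal activity and memory in this sample. If power and waveform do not explain it, I would attribute it more specifically to phase alignment or coupling. It would not establish causation, and a null result would leave modest effects open.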